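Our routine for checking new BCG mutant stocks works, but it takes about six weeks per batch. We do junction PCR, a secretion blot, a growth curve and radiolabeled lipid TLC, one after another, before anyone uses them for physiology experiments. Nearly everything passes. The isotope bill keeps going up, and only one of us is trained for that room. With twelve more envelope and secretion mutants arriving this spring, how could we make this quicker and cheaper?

Replace routine radiolabeling with stained TLC, and run the checks in parallel from one culture. That should bring a batch down to about three weeks, with no need for the isotope room.

1. Do junction PCR on a heat-killed sample as each strain arrives or first grows, so that wrong strains drop out early.

2. Grow one starter, freeze the seed stocks, and use it to inoculate all the test cultures together. Two batches of six mutants, each with the parent, should be manageable.

3. Take growth readings from the cultures you are already expanding. Save full replicated curves for strains that look abnormal or whose growth is part of the study.

4. Extract apolar lipids from about 50 ml of culture. For PDIM, run silica TLC in petroleum ether and diethyl ether at 9:1, then stain with 5% phosphomolybdic acid in ethanol and heat. Load equal biomass equivalents alongside the parent and a known PDIM-negative strain or a standard. Other lipids will need their own solvent systems.

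5. Keep the secretion blot, with its lysis control, for secretion mutants and their complements, using a parallel culture in your usual secretion medium. For other mutants, run it only when the experiment depends on it.

6. For any ESX-5 core mutants, test permeability directly and save TLC for explaining failures. Isolating these mutants favors leaky envelopes, which can have normal PDIM and so pass TLC. Compare triplicate lawns of parent, mutant and complement using discs with 200 µg ampicillin and 25 µg clavulanic acid. This is an M. marinum dose, so check that it separates your BCG parent from a PDIM-negative control. Larger zones in both mutant and complement, despite restored secretion, suggest a background defect.

Before switching, compare stained TLC with your radiolabel results on a few existing stocks, including a failure if you have one. Staining is less sensitive, so repeat faint or ambiguous samples with more material, then send them for mass spectrometry. Reserve labeling for questions about synthesis rates or scarce lipids.

Although nearly everything passes, I would keep the PDIM check for every other new master stock, because spontaneous loss is common and can mimic an envelope phenotype. Outsourced genome sequencing is also worth pricing, as it catches secondary mutations your current routine misses. Let people start pilot experiments once PCR passes, with results provisional until the rest is in, and make enough working vials that each lot needs checking only once.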